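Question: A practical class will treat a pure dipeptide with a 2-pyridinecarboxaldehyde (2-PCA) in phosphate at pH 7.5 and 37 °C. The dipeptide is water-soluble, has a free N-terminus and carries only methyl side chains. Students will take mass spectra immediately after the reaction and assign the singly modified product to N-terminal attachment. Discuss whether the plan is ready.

Model answer: Buffer amines can compete for an aldehyde, but phosphate contains none.

The plan infers a product's identity from its size, which is risky when a procedure can generate unexpected forms. PCR shows the pattern, though not the chemistry, when mismatched strands pair into bands mistaken for new transcripts. On proteins, 2-PCAs can form persistent adducts even away from the N-terminus and lysine, so one added label leaves the site open, and reagents need screening on each protein.

That ambiguity requires somewhere else to react. Methyl side chains are inert under these conditions, and the carboxylate forms no lasting aldehyde adduct. The only amine and the only backbone amide together make up the intended site. The assignment is therefore sound, and the class can run the experiment as written.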